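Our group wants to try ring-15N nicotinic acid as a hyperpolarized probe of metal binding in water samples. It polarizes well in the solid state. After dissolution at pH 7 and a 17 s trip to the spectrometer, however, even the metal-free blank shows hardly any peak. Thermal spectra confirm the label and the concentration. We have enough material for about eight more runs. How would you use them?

Spend them on a pH series. Your compound has an exposed ring nitrogen like that of nicotinamide, which depolarizes in seconds at low field in neutral water, possibly through proton exchange. Nicotinamide survives in plain H2O at pH 12–13 with no protective additive or carrying magnet, and its lifetime is still increasing many units above its pKa. Deuterating the solvent does not fix its neutral transfer and lowers its T1 and polarization in base.

That evidence is limited and varies by lab, so your molecule needs its own test. Run metal-free duplicates in H2O at pH 7, 9, 11 and 13, beginning with 13, for which about 0.15 M NaOH is a starting point. Hold volume and travel time constant, detect without neutralizing, and measure each sample's final pH.

Choose the pH with the largest first signal relative to the solid-state signal. Also compare lifetimes using 1/T1 = 1/T1obs + ln(cos α)/TR, with pulse angle α and spacing TR. For later binding measurements, mix in pretitrated acid and the water sample only at the magnet, then acquire immediately.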